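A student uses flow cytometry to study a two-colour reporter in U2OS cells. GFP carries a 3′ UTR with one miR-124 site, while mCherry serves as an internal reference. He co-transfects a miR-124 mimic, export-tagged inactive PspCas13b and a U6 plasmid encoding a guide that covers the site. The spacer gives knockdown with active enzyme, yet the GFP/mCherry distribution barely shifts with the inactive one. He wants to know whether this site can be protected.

**1. Does the result show that protection is impossible?**

No. U6 guides stay mostly nuclear, leaving exported Cas13b short of guide. Even spacers that support cleavage can fail to block.

**2. What should he change?**

He should make capped, exported guides using the human U1 promoter, +1 adenosine, spacer and repeat, native downstream region and 3′ box. He must omit stem-loop 4 and the Sm site.

**3. How should he judge the change?**

He should compare GFP/mCherry under both promoters with identical protein and spacer, each against its own non-targeting control.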